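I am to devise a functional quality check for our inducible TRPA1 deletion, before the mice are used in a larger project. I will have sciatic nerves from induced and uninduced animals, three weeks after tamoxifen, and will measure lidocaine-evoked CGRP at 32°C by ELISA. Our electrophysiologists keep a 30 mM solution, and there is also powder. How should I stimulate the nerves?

I would be treating leftover output as proof of leftover protein. That reasoning fails whenever the system has a second means of producing the output, because the removed part then seems to be still present, or never needed. Non-replicating HIV particles offer a reminder: opened with too little pore-forming peptide, they copy their genome without the capsid stabiliser IP6, possibly because remaining membrane does the stabilising.

For me, TRPA1 is the withdrawn support and CGRP is the output. At 30 mM, lidocaine releases CGRP independently of TRPA1 and TRPV1, partly by way of intracellular calcium stores, and wild-type release falls. Knockouts and controls become indistinguishable, so I could reject a perfectly good induction.

The particles need a higher dose, but this preparation needs a lower one. At 10 mM, absence of either channel costs over 90% of release. I will make that from powder in synthetic interstitial fluid with 1.5 mM calcium, at pH 7.4. After a 30-minute wash and two baselines, each nerve will get one five-minute exposure. Complete loss of TRPA1 should leave less than a tenth of the control response.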